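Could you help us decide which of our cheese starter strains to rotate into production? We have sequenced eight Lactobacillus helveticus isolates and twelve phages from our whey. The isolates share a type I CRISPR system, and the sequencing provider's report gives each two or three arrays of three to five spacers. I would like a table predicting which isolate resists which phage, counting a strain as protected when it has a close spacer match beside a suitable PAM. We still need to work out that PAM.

Your table depends on where the report says each spacer begins and ends. Arrays this small can be annotated with a piece of repeat attached to every spacer. Eight such bases add about six mismatches, making a protected strain look susceptible, and at the 5′ end they mask the PAM's position.

1. Pool the isolates' spacers by repeat family, orient them against a characterized repeat, and remove duplicates so that shared ancestry does not mimic conservation.

2. Line them up from each end in turn. Look for several adjacent terminal positions where nearly all have the same base.

3. Give any such block back to the repeat, and verify that the internal repeats agree. Do not trim a single conserved position.

4. Search your phages and public phage and plasmid sequences, leaving out CRISPR arrays. Score full-length matches and plot ten flanking bases on each side of nonredundant hits.

5. If several independent spacers support a motif immediately 5′ of the target, use it with the corrected spacers to fill the table.

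The motif remains a prediction until tested for interference, so challenge the chosen starters with your phages before changing production.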